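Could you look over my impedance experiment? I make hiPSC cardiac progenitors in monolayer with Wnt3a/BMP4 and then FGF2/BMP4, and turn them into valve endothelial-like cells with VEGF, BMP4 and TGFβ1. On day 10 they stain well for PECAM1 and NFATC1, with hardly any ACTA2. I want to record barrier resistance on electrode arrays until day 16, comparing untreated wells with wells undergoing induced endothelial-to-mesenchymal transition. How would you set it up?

I would rederive the cells first. BMP4 and TGFβ1 probably start the transition themselves, so despite clean staining, your untreated wells may turn mesenchymal and narrow the resistance gap.

From day 4 to day 10, use E6 with 100 ng/mL VEGF as the only specification factor. Keep controls at that dose throughout recording. In induced wells, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

Evidence is limited, and labs differ on outcomes and timing, so confirm that day-16 controls retain their cobblestone shape, PECAM1 and nuclear NFATC1.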